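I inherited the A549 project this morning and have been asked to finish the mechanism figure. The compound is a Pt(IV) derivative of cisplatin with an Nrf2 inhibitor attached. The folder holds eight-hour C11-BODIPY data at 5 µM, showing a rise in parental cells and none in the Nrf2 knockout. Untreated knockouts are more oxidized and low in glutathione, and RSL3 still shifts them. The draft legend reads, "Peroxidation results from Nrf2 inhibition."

What else would give me that flat line? Nothing comes off this compound until it is reduced. Without Nrf2, SLC7A11 may fall, cystine import with it, and reduction could slow. I might be comparing cells that got active drug with cells that barely did.

Does the oxidized baseline help? No, the same deletion could cause that and sluggish activation together. RSL3 tells me only that the dye isn't maxed out. I'm tempted to take the low glutathione as proof of poor activation, but protein cysteines may be doing the work. I need to see release itself.

First, I'll plate both genotypes with vehicle, prodrug, cisplatin, inhibitor, and the two free agents together, each at 5 µM. It has to be real cisplatin, since bare Pt(IV) would face the same obstacle. If cisplatin moves the knockout, I'll suspect the prodrug's entry or activation.

Second, I'll get absolute glutathione with and without treatment in each line, taking 1 − treated/vehicle as depletion. That is background information. Peroxidation baselines will go next to the fold changes.

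Third comes the experiment the figure hangs on. I'll harvest both lines at 2, 8 and 24 hours, splitting pellets between ICP-MS for total platinum and LC-MS for intact prodrug and released inhibitor. Equal platinum with less release means activation is impaired. Equal platinum and equal release would back Nrf2 dependence. The late sample should show whether the knockout simply catches up.

Fourth, I'll overexpress Nrf2 to probe the target with reductants still available. If the response shrinks but survives, I'll say partial dependence. If inhibitor alone lowers Nrf2 targets without oxidizing lipids, I'll call it a possible sensitizer.

Other labs don't agree on whether Pt(IV) needs glutathione, so I'll also measure uptake and release in parental cells under buthionine sulfoximine. Viability wouldn't answer that.

For now, my legend says, "The response was absent in knockout cells."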